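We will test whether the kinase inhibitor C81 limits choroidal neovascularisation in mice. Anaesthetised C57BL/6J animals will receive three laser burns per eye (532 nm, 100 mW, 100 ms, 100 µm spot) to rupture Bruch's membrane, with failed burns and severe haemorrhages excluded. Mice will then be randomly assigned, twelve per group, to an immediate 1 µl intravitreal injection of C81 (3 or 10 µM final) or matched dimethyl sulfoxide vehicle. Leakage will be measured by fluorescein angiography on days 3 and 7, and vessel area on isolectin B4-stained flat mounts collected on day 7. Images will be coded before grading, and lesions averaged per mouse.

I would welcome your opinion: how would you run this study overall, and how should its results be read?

I first wonder whether unequal burns could imitate a drug effect. If lesions vary by roughly 40%, averaging six per mouse across twelve mice, with some shared variation within animals, leaves chance group differences of around 10%. Since exclusions precede randomisation, starting size is unlikely to create or hide a 30 to 50% reduction.

Next I compare exposure with lesion growth. A mouse vitreous holds roughly 5 µl, so 10 µM final means about 50 pmol, injected at around 50 to 60 µM. Small molecules typically leave such an eye with half-lives of hours. Assuming three hours, 10 µM falls to about 40 nM in a day, whereas vessels grow mainly over days 3 to 7. Tissue binding could extend exposure, and suppressing the early inflammatory response can shrink the eventual lesion. Clearance therefore limits what a negative result means, without undermining a positive one.

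I would run the study as planned, with equal, low DMSO concentrations, angiograms at fixed times after fluorescein, and day 7 area per mouse as the primary outcome. Day 3 leakage partly reflects the burn itself, so I would give it less weight. Smaller lesions with less day 7 leakage, especially if dose-ordered, would show that a single early dose limits neovascularisation, though not which kinase or cell type is responsible. Reduced leakage alone would suggest a permeability effect. If nothing changes, I would measure ocular drug levels or repeat dosing around day 3 before calling C81 inactive.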